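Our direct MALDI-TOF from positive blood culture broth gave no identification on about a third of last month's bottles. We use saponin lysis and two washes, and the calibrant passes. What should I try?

I'd first add an ethanol and formic acid extraction, because the usual problem is too little microbial protein against residual blood, especially with Gram-positives and yeasts. A passing calibrant doesn't test your preparation.

Resuspend the washed pellet in 300 µL water, add 900 µL ethanol, and spin for two minutes at about 13,000 g. Remove all the ethanol and air dry. Resuspend in 10 to 30 µL of 70% formic acid, depending on pellet size, add an equal volume of acetonitrile, and spin again. Spot 1 µL in duplicate, dry, and overlay with HCCA matrix. For a quicker routine, 1 µL of formic acid on the target often suffices.

Sort last month's failures by final identification and look at their spectra. Weak or absent peaks suggest poor extraction or a lost pellet, so start with more broth and pipette off the washes. Red pellets or hemoglobin peaks near 15 to 16 kDa call for fresh saponin and another wash. Good spectra without a match suggest mixed growth, library gaps or strict cutoffs, so try your instrument's blood culture mode if available.

Compare both methods on about 20 bottles. Around 80% success is realistic, with Gram-negatives doing best. For the remainder, run MALDI on the film from a chocolate plate incubated for four to six hours, though yeasts and anaerobes need longer.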